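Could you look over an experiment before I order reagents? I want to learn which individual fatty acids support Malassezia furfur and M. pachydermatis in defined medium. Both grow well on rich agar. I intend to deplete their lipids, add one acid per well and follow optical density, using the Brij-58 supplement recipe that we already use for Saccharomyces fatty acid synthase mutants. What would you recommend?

Order Tergitol NP-40, which is distinct from Nonidet P-40. Although Brij-58 suits Saccharomyces, starved cells of your species fail to grow in it even with 1 mM oleic or palmitic acid. Weak growth under older recipes may have come from carried-over lipid.

Dissolve each acid at 10 mM in warm 10% Tergitol, filter, and dilute tenfold into medium with cells starved for three days. Both acids should support efficient growth, while Tergitol alone should support none. Evidence is limited to one strain per species, so first compare both carriers with and without palmitic acid.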